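# Yeast secretory vesicles without phosphatidylserine give a strong Lact-C2 signal after growth in synthetic medium

When you measure exposed phosphatidylserine (PS) on isolated yeast secretory vesicles, it is usual to treat Lact-C2 as PS-specific and compare fluorescence per phospholipid directly between strains. After growth in synthetic (SD) medium, however, vesicles from cho1Δ cells, which cannot make PS, give about two-thirds of the signal of their PS-producing parent. A drop of only a third can therefore mean complete loss of exposed PS.

This background depends on the medium. It is four to five times higher in SD than in rich YPDA medium. One guess is that SD-grown vesicles carry more non-PS material that binds the probe. The background could instead be peculiar to cho1Δ cells, through altered lipids or extra free probe.

The effect holds for low-density vesicles from *Saccharomyces cerevisiae* sec6-4 cells in the YEF473 background, with integrated mRFP-Lact-C2 and buffers containing 0.1 M NaCl. Whether it extends to other strains, synthetic recipes, probes or vesicle classes isn't established. The usual expectation is still right in YPDA, where cho1Δ vesicle fractions show no probe peak, and both cho1Δ and the PS-binding-deficient probe Lact-C2-AAA give signals clearly below the parent's. It is also right for microscopy of intact cells, where deleting CHO1 removes the vesicle signal even in synthetic medium.

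Grow cells in rich medium where possible, because it gives a lower background. Confirm that your strains survive the 2 h shift to 37°C in it, since about half of Cdc50p-depleted sec6-4 lem3Δ crf1Δ cells die in YPDA. That mutant mostly survives in SD but yields no low-density vesicles there.

Start by including a cho1Δ control in each medium you use, with 1 mM ethanolamine where needed for growth. This costs one extra vesicle preparation per experiment and shows what a PS-free sample reads. The assay is working if the parent's signal stands clearly above that reading across replicates.

Before correcting any values, measure fluorescence per phospholipid on vesicles from the parent, the cho1Δ strain and the parent expressing Lact-C2-AAA, all grown in identically supplemented medium. If both negative controls are low, correction matters little and you can compare strains directly. If both are similarly high, first try subtracting the cho1Δ signal. The accuracy of this correction isn't established, since it assumes equal background across strains and a linear probe response, and it magnifies uncertainty. If the two negative controls disagree, switch to rich medium or, if your strains need SD, report your results against both baselines.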